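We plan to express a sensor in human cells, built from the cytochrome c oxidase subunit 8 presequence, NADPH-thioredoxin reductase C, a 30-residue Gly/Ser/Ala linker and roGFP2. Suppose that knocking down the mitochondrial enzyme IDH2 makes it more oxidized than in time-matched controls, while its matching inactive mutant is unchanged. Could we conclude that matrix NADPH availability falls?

Your interpretation relies on a protein being carried into a compartment, and an address alone doesn't ensure that. A chloroplast membrane protein, for example, can halt before reaching its membrane in leaf cells kept dark, probably because the proton gradient is too weak.

Such trouble requires a cargo or cell state that hinders delivery. For this sensor, the known offender is a 45-residue linker, which inexplicably leaves it in the cytosol, reporting the wrong pool.

Yours has 30 residues. That version accumulates in human mitochondria with exactly your presequence, and responds to NADPH as well as the longer one. So yes, with the inactive mutant unchanged, the result would support lower matrix NADPH availability. Keep the construct, calibrate by full reduction and oxidation as usual, and run the knockdown.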